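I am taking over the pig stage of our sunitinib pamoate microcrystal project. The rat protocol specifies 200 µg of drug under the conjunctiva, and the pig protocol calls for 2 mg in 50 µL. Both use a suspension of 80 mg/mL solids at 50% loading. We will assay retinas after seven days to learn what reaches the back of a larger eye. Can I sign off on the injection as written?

I would object if the extra fluid were thinning out a fixed dose, since heavy dilution of these crystals sharply lowers one-week retinal levels in rats and rabbits. Here, though, the concentration is identical in both protocols. At 40 mg/mL of drug, 50 µL is simply what 2 mg occupies. Ten times the volume carries ten times the dose, a pig eye can hold it, and the rat dose would give lower retinal levels in an eye this size. I will approve 2 mg in 50 µL, mixed fresh.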